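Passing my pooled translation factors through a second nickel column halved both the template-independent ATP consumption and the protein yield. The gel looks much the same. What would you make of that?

My first guess is that you lost active material, rather than selectively removing a contaminating ATPase. Both readings fell together, and a gel can easily hide a twofold loss, especially if loaded by equal protein. Some template-independent ATP use is also normal, since synthetases charge tRNA and factor GTPases draw on ATP through nucleotide regeneration.

I would work through these possibilities in order.

1. The pool was diluted or a limiting factor was lost. Measure protein after buffer exchange and try twice as much pool. If both readings return, you gained no useful purity. Weakly binding factors and untagged partners are the likeliest selective losses.
2. Imidazole, salt or leached nickel is inhibiting the reaction. Add the new pool's buffer to the original pool, and dialyse both into the same storage buffer if it inhibits.
3. You removed a helpful contaminant, such as a chaperone or nucleotide kinase. Trace amounts could affect both readings without showing on a gel.

The most informative experiment is to add back concentrated, buffer-exchanged flow-through and washes, with a heated portion as a control. Heat-sensitive rescue points to a lost protein, which you can pursue by adding purified candidates individually.

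Unless the ATP background interferes with your assay, keep the single-column preparation. If it does, try anion exchange and judge fractions by protein yield relative to ATP consumed.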